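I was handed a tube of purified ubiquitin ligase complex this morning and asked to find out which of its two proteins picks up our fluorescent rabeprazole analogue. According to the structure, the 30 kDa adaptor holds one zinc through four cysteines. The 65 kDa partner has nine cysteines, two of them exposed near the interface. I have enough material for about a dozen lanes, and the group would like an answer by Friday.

Those exposed interface cysteines could steal a disulfide-linked probe from the zinc site, making the partner look like the target before I ever quenched. I'll cap them first with 20 mM N-ethylmaleimide for ten minutes, without reductant or chelator, and keep it there during labelling. The zinc ligands should mostly survive and still react. Then I'll give 1 µM probe just 2.5 minutes and run a non-reducing gel. This trick is not widely tested, so my spare lanes will show how little capping reagent gives a sharp, selective band.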